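Seeing little protein come off a nickel column, a hasty reader would decide that the bacteria made little. But histidine-tagged proteins carrying positively charged peptides can be present and soluble yet escape capture, perhaps because the tag is buried. Mild detergent treatment improves recovery.

Equally, near-blank staining for the synaptic protein PSD-95 in resin-embedded autopsy brain suggests vanished synapses. Other antibody clones still label them, so one epitope may simply be altered after death. Each mistake takes "unbound" to mean "not there".

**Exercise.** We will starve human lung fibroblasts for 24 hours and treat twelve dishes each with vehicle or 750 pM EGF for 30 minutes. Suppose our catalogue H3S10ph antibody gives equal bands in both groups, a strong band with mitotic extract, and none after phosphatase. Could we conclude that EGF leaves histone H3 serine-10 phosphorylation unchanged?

**Solution.** The claim concerns a total, while the evidence concerns one recognition site. Wherever some molecules have that site blocked, the total is underestimated, and changes among them disappear.

Phosphoserine 10 corresponds to the tag, and adjacent lysine 9 dimethylation hides it from many antibodies. The controls show that what binds is phosphorylated, but not that everything phosphorylated binds. Since the detectable EGF response in these fibroblasts can reside on dimethylated tails, the conclusion could be a false negative.

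The obstruction is covalent, so borrow the microscopists' remedy of a second antibody. Choose one against H3K9me2S10ph and validate it on unmodified, K9me2, S10ph and dual peptides. Other groups' findings are inconsistent, so test your own extracts with both antibodies, each within its linear range and normalized to total H3. A rise in the dual mark alone would reveal the missed response.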